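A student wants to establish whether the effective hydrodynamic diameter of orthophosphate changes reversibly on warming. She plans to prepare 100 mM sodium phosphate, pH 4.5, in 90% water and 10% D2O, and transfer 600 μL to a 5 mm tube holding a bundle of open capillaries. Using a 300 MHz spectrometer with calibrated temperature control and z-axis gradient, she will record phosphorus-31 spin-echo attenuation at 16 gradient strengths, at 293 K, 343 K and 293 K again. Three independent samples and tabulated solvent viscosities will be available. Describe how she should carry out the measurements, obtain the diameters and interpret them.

She should measure the diffusion coefficient D at each stage and calculate the diameter as d = kT/(3πηD). A reversible change is one that exceeds the uncertainty across the three samples at 343 K and disappears on returning to 293 K.

At each temperature, she should equilibrate for about 15 minutes, retune and shim, then record the 16 gradients with fixed delays. Fitting the integrals to I = I₀exp[−Dγ²g²δ²(Δ − δ/3)], with calibrated gradients and the phosphorus-31 value of γ, gives D.

Convection at 343 K would inflate D and make the ions seem smaller, but it needs room to circulate. The capillaries divide the liquid into narrow channels that strongly suppress such flow, so the attenuation can be read as diffusion.

Water's viscosity falls from about 1.00 to 0.40 mPa·s over this range (both slightly higher with 10% D2O), so an unchanged diameter predicts a roughly 2.9-fold rise in D. A smaller rise means a larger effective diameter, consistent with association, and a larger rise means a smaller one. Each diameter is an average over rapidly exchanging, hydrated phosphate species.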